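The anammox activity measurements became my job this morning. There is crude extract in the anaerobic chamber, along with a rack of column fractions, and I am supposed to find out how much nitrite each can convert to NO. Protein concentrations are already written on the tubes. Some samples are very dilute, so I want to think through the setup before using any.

My instinct is to give NO plenty of room and shake it out of solution. Those are two decisions, though. The room helps, whereas shaking reportedly lowers activity, and I could overlook my weakest fractions. The support for that is modest and the reason unsettled, but a millimeter of liquid should shed NO within minutes by itself. My vials will stay stationary unless paired replicates, with enzyme-free controls under both conditions, show me that shaking is better.

I need 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM phenazine ethosulfate, all anoxic. Extract goes in at 20–40 µg/mL, or a fraction at one-sixth of the volume. After adding 0.5 mM nitrite, I'll close 0.3 mL inside a 20 mL vial and set it down at 30 °C, away from light.

Then I need patience, with readings spread over two to four hours. Once nitrite is falling measurably and linearly, I'll calculate nkat/mg as (sample rate − blank rate) in µM/s over protein in mg/mL.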